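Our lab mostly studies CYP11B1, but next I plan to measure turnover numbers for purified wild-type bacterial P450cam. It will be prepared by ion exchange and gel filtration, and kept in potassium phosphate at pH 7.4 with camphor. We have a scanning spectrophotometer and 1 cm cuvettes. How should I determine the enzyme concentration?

Leftover imidazole is the familiar nuisance in P450 spectra, but your purification uses none.

The customary CO difference assay is indirect, in that it sees only enzyme that has first accepted an electron. It reads low if a folded population resists that step. Your lab's CYP11B1 does resist, even with saturating substrate, which is why it calls for Cymal-5 or a ferric reading at 393 nm.

Camphor-bound P450cam, however, is a textbook case of full reduction by dithionite, and it forms a stable CO complex. No hidden population remains, so use the standard assay.

Dilute to about 1 µM in your camphor buffer, reduce with a few grains of fresh dithionite, and record a baseline. Gently bubble CO and scan until the peak is maximal. The stock concentration in µM is (ΔA450 − ΔA490) × dilution factor / 0.091.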